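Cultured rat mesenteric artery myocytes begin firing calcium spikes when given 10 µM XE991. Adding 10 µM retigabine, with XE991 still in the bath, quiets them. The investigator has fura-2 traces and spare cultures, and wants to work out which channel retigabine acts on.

An opener acts on whatever current the blocker leaves, so begin with that remainder. Simple binding leaves the fraction u = 1/(1 + concentration/IC50).

For Kv7.4, with an IC50 of a few micromolar, 10 µM XE991 leaves under a fifth. For Kv7.5, with an IC50 near 60 µM, most survives. Prefer measured inhibition, because the formula overstates this remainder. Expect roughly half for Kv7.5-containing channels. Losing the other half can trigger spikes, so spiking cannot establish complete block.

If vehicle current is Iv, blocked current is Ix = u × Iv. An opener giving F-fold enhancement then yields roughly Ir = F × u × Iv. Full rescue therefore requires F × u ≥ 1. With half remaining, doubling restores baseline and anything more overshoots it. Kv7.4 has too little left to recover much.

Accordingly, identify the dominant subunits by quantitative PCR, measure all three currents by voltage clamp, and calculate recovery as (Ir − Ix)/(Iv − Ix). A value near one or higher supports Kv7 rescue without excluding additional targets. Results differ between laboratories, so verify near-complete block in these myocytes before invoking another channel.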